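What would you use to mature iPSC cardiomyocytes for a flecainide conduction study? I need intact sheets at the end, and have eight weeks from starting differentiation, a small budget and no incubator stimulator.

I'd use T3 and dexamethasone, which are cheap and need no equipment.

1. Differentiate, then lactate select around days 12 to 16.
2. Replate by day 20 onto Matrigel-coated mapping dishes at 200,000 to 250,000 cells/cm².
3. From day 28, add 100 nM T3 and 1 µM dexamethasone to RPMI/B27 for two weeks, feeding gently every two days.
4. Map around days 42 to 45, leaving time for repeats. Plate spares and map early if edges lift.

If a pilot sheet at day 35 conducts slowly, add albumin-bound fatty acids in low-glucose medium. Skip soft substrates, which risk detachment.

Try 0.3, 1 and 3 µM flecainide against baseline and vehicle at 37°C. Pace on the rig at 1 and 2 Hz, because block is use dependent.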